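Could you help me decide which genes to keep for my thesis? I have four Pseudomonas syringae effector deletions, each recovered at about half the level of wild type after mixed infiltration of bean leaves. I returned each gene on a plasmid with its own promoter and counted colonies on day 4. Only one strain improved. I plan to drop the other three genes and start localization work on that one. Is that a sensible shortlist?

Keep all four for now. Plasmid rescue can appear a week or more after the defect, even with a native promoter. Compete each mutant and each complemented strain separately against wild type, harvesting on days 4, 7 and 14. Commit beforehand to day 14, well into the population plateau, for your decision. Divide each leaf's test-to-wild-type ratio by the inoculum ratio and compare the logs. Shortlist genes whose complemented strain significantly outperforms a mutant that is still attenuated. Evidence for this delay is thin, so let each gene's time course confirm the timing.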